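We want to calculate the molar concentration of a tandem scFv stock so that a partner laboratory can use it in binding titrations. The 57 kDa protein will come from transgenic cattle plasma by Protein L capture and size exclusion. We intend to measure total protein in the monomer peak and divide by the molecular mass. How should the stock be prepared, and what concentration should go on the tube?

Start with what the measurement counts. A total protein assay responds to everything in the tube, so:

Measured protein = product + accompanying proteins.

Dividing by 57,000 g/mol gives the product's molarity only if the second term is negligible. Binding charts encourage that assumption by listing Protein L as not binding bovine immunoglobulin. For a tandem scFv captured from bovine plasma, however, the actual mixture is:

Eluate = free product + bovine IgG + albumin–product complexes + bovine kappa chain.

Each unwanted term needs a property that distinguishes it from the product.

Free albumin differs in solubility. Precipitate the plasma with 50% saturated ammonium sulfate, which leaves most albumin in solution and pellets most of the product. Redissolve in phosphate-buffered saline, capture on Protein L, elute with acid, neutralize, and exchange into phosphate-buffered saline at pH 7.2.

IgG differs in having an Fc. It follows that Protein G will retain IgG while this product passes. Run the eluate over Protein G and keep the flow-through. This is the essential addition to your plan, and it removes most of the IgG, outperforming Protein A. The product loss at this stage isn't established, so measure concentration on the finished stock instead of carrying an earlier value forward.

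Albumin complexes differ in size. Run the flow-through on Superdex 200 and collect the monomer, which has little albumin.

The kappa term survives all of these separations. A kappa species that appears at about 50 kDa on nonreducing gels remains with the monomer during size exclusion, even when the peak looks single. Therefore:

Product molarity < total protein in g/L ÷ 57,000 g/mol.

Using the right-hand side as the true concentration would overstate the product in every titration. Prepare the stock with the Protein G step, write the total protein concentration on the tube, and give your partner the calculated molarity as an upper bound.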